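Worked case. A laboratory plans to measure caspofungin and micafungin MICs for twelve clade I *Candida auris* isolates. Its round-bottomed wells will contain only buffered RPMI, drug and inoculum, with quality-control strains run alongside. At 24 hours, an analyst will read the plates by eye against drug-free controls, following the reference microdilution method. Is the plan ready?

Any visual test of inhibition raises the question of what the eye is actually judging. If it is a sign of cellular activity, inhibited cells may supply that sign and pass for growing ones.

This happens on YeastOne plates, where wild-type *C. auris* can turn a metabolic dye pink across the caspofungin row and appear resistant. Such rows have to be read by growth, and cross-checked against the micafungin and anidulafungin colors.

That error requires a metabolic dye, however, and these wells contain none. The analyst will see the amount of growth directly, so there is no color endpoint to overrule. The plan can run as written. Confirm that the control strains are in range, and record each MIC as the lowest concentration giving about 50% less growth than the drug-free well.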